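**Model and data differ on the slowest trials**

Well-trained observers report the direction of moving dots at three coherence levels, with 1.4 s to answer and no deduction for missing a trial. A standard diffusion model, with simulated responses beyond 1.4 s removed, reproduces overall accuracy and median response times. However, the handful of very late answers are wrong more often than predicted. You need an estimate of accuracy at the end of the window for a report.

**Likely cause:** Quoting the model's plateau could overstate final accuracy by roughly 20 percentage points. Even without deductions, observers may need progressively less evidence to answer as the window closes.

**Remedy:** Expect minimal omissions and a gradual descent to around chance at every coherence. Estimate the endpoint by evaluating each observer's piecewise logistic accuracy curve at 1.4 s, and refit the model with collapsing bounds.

**Check:** Published findings conflict, so compare both models on your own omissions and late accuracy, allowing drift variability in each. BIC alone barely registers rare late trials.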